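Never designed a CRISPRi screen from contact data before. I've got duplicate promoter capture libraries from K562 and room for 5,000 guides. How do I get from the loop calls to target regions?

I'd target accessible elements in and around the promoter-contacting fragments, since the fragments are usually too wide for CRISPRi, which works best within a few hundred bases of an element's centre.

1. Choose genes that are expressed in K562 and suit your readout. A growth screen only reports on genes affecting fitness.
2. Call loops jointly from both replicates, using a CHiCAGO score of at least 5, and check for support in each within about 20 kb. Requiring identical calls loses real contacts, because sparse counts can shift a call by several fragments. The shift varies between datasets, so check distances between your replicates' nearest same-bait calls.
3. Keep cis contacts about 10 kb to 1 Mb away, and extend each distal end by one fragment on either side, or further to cover a shifted replicate call. These windows can't pinpoint an enhancer, so treat each accessible peak as a separate candidate.
4. Intersect these with ENCODE K562 DNase or ATAC peaks on the same genome build. Exclude peaks within 1 to 2 kb of any TSS, where you would silence a promoter directly.
5. Rank by accessibility, H3K27ac and contact strength, then take about 430 elements.
6. Design ten guides per element within roughly 250 bp of the summit, using GuideScan2 or CRISPick. Remove poorly specific guides and those with four consecutive Ts.
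7. Spend the remaining 700 guides on about 400 safe-targeting or non-targeting controls and 300 against your genes' TSSs and known enhancers, such as those at GATA1 and MYC.

Reserve some element slots for strong nearby peaks without loops, because capture calls often miss short-range enhancers. For single-cell readouts, four or five guides per element lets you cover more regions.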